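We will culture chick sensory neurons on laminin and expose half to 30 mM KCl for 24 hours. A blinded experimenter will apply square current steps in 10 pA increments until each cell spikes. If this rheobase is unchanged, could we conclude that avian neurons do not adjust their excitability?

That conclusion would rest on one event evoked under favourable conditions. Such events often need only a share of normal capacity, and so outlast large losses. In sea urchins, a short burst of β-catenin production activates skeletal genes, so a late block wrongly makes the protein seem dispensable.

Here, a diminished sodium current might still deliver one spike, and you would report a species difference that isn't there. Depolarized mammalian sensory neurons often look unchanged on steps while needing more current on ramps, probably because ramps give sodium channels time to inactivate. I can only suspect this in chick.

Please settle it by running 1 s ramps and steps on every cell. Compare ramp rheobase and the fraction responding, with failures retained as results, and extend the steps to four times rheobase to test repetitive firing.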